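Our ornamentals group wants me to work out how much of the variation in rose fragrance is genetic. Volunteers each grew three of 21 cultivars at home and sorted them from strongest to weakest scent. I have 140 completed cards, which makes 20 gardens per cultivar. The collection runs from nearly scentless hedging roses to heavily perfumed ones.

With such contrasts, the genetic standard deviation could well be double the residual one or more. In that range I may need upwards of 100 gardens per cultivar, whereas around 30 is normally adequate for subtler differences.

The calculation has two stages. I obtain cultivar scores from a normal-error Thurstonian model, then treat cultivar as random in a REML analysis, weighting each score by its inverse quasi-variance. Unfortunately, a rose that tops almost every card has a very uncertain score, as does one that is almost always bottom. The weighting silences exactly the roses that show how wide the range is, and fragrance looks less variable than it is.

I will therefore inspect quasi-variances across the score range for steep rises at either end, whatever the convergence message says. Removing those roses would only narrow the range again.

I cannot assume that thresholds from simulated crop trials transfer to scent. I will analyse artificial cards with known spreads, some exceeding my estimate. Poor recovery means recruiting more gardeners or publishing just the fragrance order.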